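Antithrombin grips only certain of the sugar motifs that carry a 3-O-sulfate group. Delete the enzyme that makes those motifs and cells can stop binding it, although most of their 3-O-sulfate survives in other structures that it never recognised.

Software can be equally selective. A mass spectrometry search for peptides attached to RNA can miss the largest class if it allows just one phosphate per nucleotide, because that class carries two. In both cases, material goes unreported because it has the wrong form.

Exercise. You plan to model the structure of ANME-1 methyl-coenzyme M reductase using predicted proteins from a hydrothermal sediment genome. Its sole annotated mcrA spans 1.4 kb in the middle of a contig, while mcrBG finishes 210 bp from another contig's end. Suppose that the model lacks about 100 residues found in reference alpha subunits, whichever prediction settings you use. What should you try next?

Solution. Every attempt uses input chosen by one selective detector, and later adjustments cannot restore what it excluded. The gene caller stands where antithrombin and the phosphate rule stood, and the form it may miss is a gene interrupted by a contig boundary. You may be modelling the wrong copy and mistaking it for an unusually compact enzyme.

In ANME-1, an isolated short mcrA can be a truncated second copy of unknown function, while the operon copy is represented only by an uncalled remnant. Check for flanking XerC/XerD-type integrases, and compare all six translations of the last 210 bp with full-length ANME-1 McrA. Unlike widening the peptide search, this can recover only a piece of what you need. If it does, obtain the rest by long reads or by PCR and sequencing, and model the roughly 1.7 kb gene adjoining mcrG.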